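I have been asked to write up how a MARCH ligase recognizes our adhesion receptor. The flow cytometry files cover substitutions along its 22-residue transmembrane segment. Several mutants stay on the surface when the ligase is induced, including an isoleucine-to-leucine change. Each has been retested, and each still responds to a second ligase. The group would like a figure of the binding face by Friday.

Before drawing anything, I need to know whether these mutants lost something necessary or gained something obstructive. Either would survive retesting, and either could affect just one ligase. Even the leucine could be getting in the way.

The deciding construct has valine at all 22 positions, with the boundary anchors, juxtamembrane regions and tail lysines intact. I'll check that it reaches the surface comparably, since otherwise it tells me nothing, and run it beside wild type and a resistant tail truncation. Susceptibility is 1 − (log P − log B)/(log M − log B), using geometric mean staining with ligase (P), without ligase (M) and in receptor-negative cells (B).

If it goes down like wild type, the replaced side chains are unnecessary and our hits probably interfere. Polyleucine would then let me check the native valines. If it resists while the second ligase still works, I have support for a requirement and can start adding residues back. I should scan both flanks too.

Friday's figure can say only that these substitutions are incompatible with downregulation.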